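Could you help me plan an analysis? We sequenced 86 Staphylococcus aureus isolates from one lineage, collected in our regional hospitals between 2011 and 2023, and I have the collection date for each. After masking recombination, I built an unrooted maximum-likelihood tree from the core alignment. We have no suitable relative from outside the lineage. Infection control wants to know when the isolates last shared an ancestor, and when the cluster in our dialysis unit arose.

What stands out is that your tree has no known root, so whichever program dates it must also decide where it begins. Choose one that estimates the root within the dating fit, namely BactDating, treedater or LSD.

TreeTime, and ape's rtt followed by node.dating, choose the root by root-to-tip regression. That treats isolates as independent although they share branches, and it can pick the wrong root even under a perfect clock. Branch durations then conflict with their substitution counts. Expect very roughly 20 to 40 percent of such fits to fail diagnostics, against a few percent with joint estimation. That guide rests on narrow simulated conditions and does not tell you how far the dates move, so check your own fit.

1. Plot root-to-tip distance against date to explore temporal signal. A high R² validates neither root nor clock.
2. Multiply per-site branch lengths by alignment length, then run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Keeping root search on matters most.
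3. Run DiagnoDating's posterior predictive check, which simulates substitutions on the dated tree. Compare the mean, variance and maximum of branch lengths, and the internal branches' share of total length, with your observed values, correcting for false discovery rate.
4. Calculate residuals on posterior trees, since a single best tree makes them too narrow. For a branch with l substitutions, draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. Test qnorm(u) against N(0,1) with Anderson-Darling, and report the median p-value across trees.
5. If either check gives p below 0.05, inspect extreme branches and consider leftover recombination, rate variation, population structure or weak temporal signal.

Give infection control both dates with their intervals, bearing in mind that passing these checks does not prove them right.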